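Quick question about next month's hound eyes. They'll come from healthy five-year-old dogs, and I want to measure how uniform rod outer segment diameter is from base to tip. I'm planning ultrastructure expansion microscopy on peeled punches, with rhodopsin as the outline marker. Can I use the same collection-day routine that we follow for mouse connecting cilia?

No, allow an extra day. The mouse routine's 15-minute fix in 4% paraformaldehyde leaves adult dog outer segments heavily damaged and swollen in patches after expansion, which would corrupt exactly the uniformity you're measuring.

Keep the eyecup in 4% paraformaldehyde for 3 hours, then move it to 2% for 24 hours. Shape holds up much more visibly, and you keep roughly fourfold expansion. It isn't settled whether dissection or gel processing does the harm, but completing fixation first covers both. Punch and peel on day two, then expand as usual.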